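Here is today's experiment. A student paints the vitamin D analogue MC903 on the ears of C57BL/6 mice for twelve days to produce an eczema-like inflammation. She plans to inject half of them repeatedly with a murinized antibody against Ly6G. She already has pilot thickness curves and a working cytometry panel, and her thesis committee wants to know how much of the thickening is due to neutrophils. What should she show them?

Most of you would show an empty neutrophil gate and point out that the other cells survived. But a population that has expanded passes that test too. This antibody can clear neutrophils while driving monocytes up in blood and skin. Those monocytes could hide an effect or produce one, so either outcome would be ambiguous.

First, then, she gives each antibody an MC903-treated, isotype-matched control group. Second, she bleeds at baseline, a day after every dose and just before redosing, and she digests the ears on the final day.

Third, she gates without Ly6G, since her treatment covers it. Starting from live cells positive for CD45 and CD11b, her neutrophils are intermediate for Ly6C, lack Siglec-F and, in blood, lack CD115. Her monocytes carry CD115 in blood and high Ly6C in skin.

Fourth, she counts per microliter and per ear, divides depleted by control, and attaches confidence intervals. Why counts? Remove a fraction f of the leukocytes and every remaining percentage grows by 1/(1−f). Remove half, and monocytes seem to double.

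Fifth, she demands lasting neutrophil loss with monocytes steady in both places, judged against the scatter among controls. Huge error bars don't demonstrate steadiness.

Sixth, and this matters most, if monocytes go up, she repeats the experiment before interpreting it. Rat 1A8 is a candidate, but it can deplete poorly in her strain over twelve days, and the evidence that it spares monocytes is thin. She counts everything again, and if it fails, she tests genetic neutropenia the same way.

Thinner ears with both regimens implicate neutrophils. No change with either, despite substantial tissue depletion, argues against them. An effect with only the rat antibody hints that monocytes compensated. An effect with only the murinized one stays open, because depletion depth and monocyte numbers both differ.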